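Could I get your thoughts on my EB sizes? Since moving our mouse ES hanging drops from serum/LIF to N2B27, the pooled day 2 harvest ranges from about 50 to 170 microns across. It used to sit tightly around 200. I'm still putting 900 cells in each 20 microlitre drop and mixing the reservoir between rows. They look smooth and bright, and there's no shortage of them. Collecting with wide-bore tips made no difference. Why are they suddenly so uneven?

Most likely each drop now makes several small EBs instead of one. In serum/LIF the cells gather into a single aggregate, but in N2B27 drops they tend to form several of unequal size, however evenly you seed. That fits their healthy appearance and abundance: one 200 micron body contains the volume of eight 100 micron bodies.

Before your next harvest, look at 20 undisturbed drops at 24 and 48 hours and count the bodies in each, including the small ones. For a harvest you already have, compare the EB count with the number of drops. Substantially more EBs than drops would support this.

- If there are several per drop, help the cells meet. The most dependable fix is 900 cells in 40 microlitres per well of an ultra-low-attachment U-bottom plate, spun at about 200 g for two to three minutes. The curved bottom brings them together even in N2B27. If you need drops, try roughly 0.25% methylcellulose alongside your current conditions, start from a clean single-cell suspension and leave the dishes undisturbed. This may not restore single EBs, so record counts per drop and the full size distribution.
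- If there is one small body surrounded by debris, survival is the more likely problem. Dissociate gently with Accutase, wash well and use fresh N2B27. If you use trypsin, quench it before washing, since N2B27 won't do that as serum did.
- If there is one even-sized body per drop but the harvest is mixed, they are breaking during collection. This is least likely given your wide-bore test, but let them settle by gravity instead of spinning.

Next time, I'd run N2B27 drops, a few U-bottom columns and one serum/LIF lid from the same cell harvest. That checks the cause and tests the fix within two days.

Even single EBs may come out below 200 microns, because removing serum and LIF also changes growth. Get one per drop or well first, then adjust the input. Diameter scales roughly with the cube root of cell number, so going from 170 to 200 microns would take around 1,500 cells.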